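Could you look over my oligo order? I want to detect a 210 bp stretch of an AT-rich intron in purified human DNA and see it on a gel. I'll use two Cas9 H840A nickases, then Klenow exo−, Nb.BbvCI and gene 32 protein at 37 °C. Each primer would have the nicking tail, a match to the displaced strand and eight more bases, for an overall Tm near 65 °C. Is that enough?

No, those last eight bases are too weak to give exponential amplification. What counts here is the Tm of the 3′ overhang, the portion reaching beyond the displaced flap into the duplex between your Cas9 sites. The overall value hides it.

Enter that portion alone in your calculator and extend it along the target until it comes out above 50 °C. In an AT-rich intron, expect around 25 bases, possibly more. Keep your tails and flap matches, lengthen both primers this way, and order those versions.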